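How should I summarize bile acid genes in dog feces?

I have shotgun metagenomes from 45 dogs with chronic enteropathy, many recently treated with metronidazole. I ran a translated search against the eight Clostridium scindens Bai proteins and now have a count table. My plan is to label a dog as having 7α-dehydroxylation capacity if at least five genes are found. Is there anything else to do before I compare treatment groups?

Best answer: Change that rule first, because a dog with no producers could pass it. In disturbed human guts, baiA, baiB, baiCD, baiF and baiH can all be found with next to no secondary bile acids. They belong to big enzyme families, so unrelated bacteria could hand you exactly your five.

Rerun the search with more references, adding Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8, Eubacterium sp. c-25 and, for dogs, Peptacetobacter hiranonis. Include homologs as decoys. Your current zeros could just be carriers unlike C. scindens, and easing the identity setting is a poor fix because it picks up baiE-like genes that sit outside full operons. Try 80% identity over 30 residues, with two independent fragments per gene.

Then label dogs with baiE and either baiG or baiI as positive, and dogs with none of those three as negative. Review the rest by hand and go with baiE if you must choose, since missing baiG or baiI doesn't rule out production.

This scheme comes from sparse human data. Get fecal bile acids on a few dogs from each category, and distrust negatives from shallow libraries.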